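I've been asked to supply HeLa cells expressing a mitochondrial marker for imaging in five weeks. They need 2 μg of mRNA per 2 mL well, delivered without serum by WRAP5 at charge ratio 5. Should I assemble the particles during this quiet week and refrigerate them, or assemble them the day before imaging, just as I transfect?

Serum blocking uptake would be the usual worry, but there won't be any at that stage. What separates my options is how long the ingredients spend together, and unstabilised material goes on altering while it sits. Thawed brain does this in a slow neuron stain, digesting itself in the warmth, probably before the stain arrives.

Here the thing that dwindles is probably free, membrane-damaging peptide. If I choose fresh for safety, I may hand over leaky cells and have their injuries taken for normal biology.

That age helps is a fact about this formulation, and a lightly supported one: fresh particles release around a fifth or more of the cells' lactate dehydrogenase, while those kept mixed for 30–90 days release very little and express well. I'll mix now, at 3 nmol peptide per microgram, and store at 4 °C. After a month I'll confirm leakage and fluorescence beside a fresh preparation.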